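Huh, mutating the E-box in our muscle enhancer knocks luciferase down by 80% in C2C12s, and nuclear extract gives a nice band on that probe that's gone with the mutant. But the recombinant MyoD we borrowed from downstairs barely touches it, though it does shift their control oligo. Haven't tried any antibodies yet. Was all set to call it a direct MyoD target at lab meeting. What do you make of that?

My bet is that the recombinant MyoD is missing its partner. In cells it binds mainly as a heterodimer with E12, E47 or HEB. MyoD homodimers bind more weakly and have different sequence preferences, so they could shift a favourable control oligo and still miss your site. Ask downstairs exactly what's in the tube, including whether it's full length.

The other real possibility is that your band is a different E-box protein. Myogenin is a good candidate in differentiated cells, as is Myf5 in myoblasts, or USF if the site resembles a Myc-type E-box. Your mutation would disrupt those too.

You can test both ideas on one gel. Run MyoD alone, E12 or E47 alone, and the two together, preincubated for 15 minutes at 37°C so they exchange partners. In vitro translated E protein is fine. Alongside, preincubate extract for 20 minutes with 1 to 2 µg of antibody against MyoD, myogenin or E proteins, plus an IgG control. A new band with the mixture and a MyoD supershift in extract would make a good case. If neither appears, try a wild-type versus mutant DNA pull-down with mass spectrometry.

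At lab meeting, I'd say the enhancer depends on an E-box and MyoD is a candidate. Save "direct target" for MyoD ChIP and a knockdown response. Published C2C12 MyoD ChIP-seq tracks are worth checking today.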